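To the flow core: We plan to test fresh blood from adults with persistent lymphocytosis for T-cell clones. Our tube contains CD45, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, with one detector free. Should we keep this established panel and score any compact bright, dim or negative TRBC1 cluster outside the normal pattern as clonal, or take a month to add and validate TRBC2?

From the core: Your first option sorts cells between two alternatives while measuring only one. In any such test, a middling signal is ambiguous. It could be a weak positive, a negative reading high, or a mixture, and a tight cluster doesn't tell you which.

Here the alternatives are the two receptor isoforms, and a clone should use just one. TRBC1 staining alone is known to give spurious dim subsets, for reasons not established. Expect them in perhaps a quarter of specimens, including those from people without T-cell malignancy. Your scoring rule would give some of these people a clone they don't have.

Take the month, because a dim cluster is insufficient evidence of clonality. Put both antibodies in one tube, exclude γδ cells, and gate the suspect population on the other markers. Collect at least 200 events there and divide TRBC2-positive by TRBC1-positive events. A ratio below 0.18 or above 5.7 indicates restriction, though we should verify those limits on local controls. Until the new tube is ready, report dim subsets as indeterminate for clonality.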